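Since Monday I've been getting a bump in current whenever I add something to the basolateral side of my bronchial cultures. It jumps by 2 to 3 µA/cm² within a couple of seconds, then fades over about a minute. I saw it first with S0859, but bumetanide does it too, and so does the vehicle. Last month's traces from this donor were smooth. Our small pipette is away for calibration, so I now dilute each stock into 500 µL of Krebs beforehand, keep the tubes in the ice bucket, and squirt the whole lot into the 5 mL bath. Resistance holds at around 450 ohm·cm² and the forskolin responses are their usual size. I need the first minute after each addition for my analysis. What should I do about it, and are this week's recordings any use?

The cold 500 µL addition is almost certainly responsible. It cools the bath by about 3 °C and raises the fluid level on one side.

Borrow a small pipette and return to your old volumes. Failing that, dilute into gassed Krebs, keep the tubes capped at 37 °C, and add gently while giving the apical side an equal volume of warm Krebs containing any apical drugs. Test with vehicle first to confirm the bump has gone.

This week's plateaus should be usable, allowing for the 9% dilution per addition. The first minute is compromised, though. If the vehicle bumps are reproducible, subtract their average and treat the result as provisional, since cooling may also slow drug onset. Repeat the runs where early kinetics matter most.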